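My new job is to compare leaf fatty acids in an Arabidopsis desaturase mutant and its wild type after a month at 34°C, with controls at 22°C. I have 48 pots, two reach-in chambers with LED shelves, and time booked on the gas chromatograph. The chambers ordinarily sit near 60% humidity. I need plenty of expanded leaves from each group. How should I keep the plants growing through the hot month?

This is a long exposure of wet tissue to warmed air. Evaporation follows how far air is from saturation, and that gap widens on heating even if the humidity display never moves. Topping up a reservoir only helps if the route from it can carry the extra flow.

For my plants, that route is the roots. The vapor pressure deficit would double, from about 1.1 to 2.1 kPa, and they probably couldn't keep pace. If I relied on extra watering and transpirational cooling, I should expect stalled rosettes, too little tissue, and a false impression that 34°C is too hot for these lines.

So I'll hold at least 80% humidity, which is what potted Arabidopsis needs for weeks above about 32°C and which permits leaf growth even at 36°C. It's a rule from experience, so a pilot tray goes first. I'll put a logger at rosette height in the hot chamber, add a humidifier or vented covers as needed, and recheck the temperature. At 80%, the deficit will match my controls at 60%. Seedlings will get seven days at 17°C, then stay humid from transfer until harvest at 25–30 days. If the mutant stalls, I'll compare humidities at 34°C before calling it heat sensitive.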